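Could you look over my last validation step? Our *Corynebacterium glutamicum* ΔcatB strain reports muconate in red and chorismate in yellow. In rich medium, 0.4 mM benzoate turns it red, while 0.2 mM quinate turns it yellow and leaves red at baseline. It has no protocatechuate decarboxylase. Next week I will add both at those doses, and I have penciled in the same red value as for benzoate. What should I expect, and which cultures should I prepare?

Expect brighter red. Although quinate cannot become muconate here, as little as 0.1 mM amplifies the benzoate response, which your quinate-only control cannot reveal.

Grow untreated, benzoate, quinate and combined cultures in biological replicate. Using mean red fluorescence per cell, divide (combined − quinate) by (benzoate − untreated). Independence gives 1, and you must measure any excess yourself.

Then repeat everything in a ΔqsuB derivative. Blocking that diversion of quinate carbon to protocatechuate should bring the ratio to about 1. Recalibrate both reporters afterward, because yellow will probably rise.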